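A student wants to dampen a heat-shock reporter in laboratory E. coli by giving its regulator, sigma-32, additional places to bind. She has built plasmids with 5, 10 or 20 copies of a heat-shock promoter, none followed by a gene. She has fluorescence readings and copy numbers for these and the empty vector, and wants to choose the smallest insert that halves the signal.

**When does keeping whole promoters weaken a decoy?**

It does so with TetR, which is sequestered better by bare operators than by equally many operators inside promoters.

**Should she therefore strip out the promoter elements?**

No. Her target is a sigma factor, which recognizes the promoter itself as part of RNA polymerase. Removing those elements would destroy its binding sites.

**How should she choose?**

She should plot fluorescence relative to the empty vector against promoter repeats multiplied by plasmid copy number, then take the shortest array that halves it, if any does.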